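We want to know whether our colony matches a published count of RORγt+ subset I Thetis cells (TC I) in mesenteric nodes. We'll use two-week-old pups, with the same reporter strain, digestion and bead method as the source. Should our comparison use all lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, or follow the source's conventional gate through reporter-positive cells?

Differences in tissue preparation are the usual concern between laboratories, but you are matching the digestion and counting method.

Your choice turns on requiring a marker that some true members barely express. Such a requirement trims away the weak end of a population, which misleads when the remainder is presented as the whole. For TC I at this age and site, the reporter omits about 40–50%, and RORγt fate mapping leaves most of those undetected. A total would therefore need your first option.

Your benchmark, though, is a count of RORγt+ TC I. Reporter-negative cells lie outside that quantity in both colonies, so their number cannot change the answer. Including them on your side alone could create a nearly twofold apparent excess. Follow the conventional reporter-positive gate, reproduce the source's boundaries, and give your result under the same name, RORγt+ TC I.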